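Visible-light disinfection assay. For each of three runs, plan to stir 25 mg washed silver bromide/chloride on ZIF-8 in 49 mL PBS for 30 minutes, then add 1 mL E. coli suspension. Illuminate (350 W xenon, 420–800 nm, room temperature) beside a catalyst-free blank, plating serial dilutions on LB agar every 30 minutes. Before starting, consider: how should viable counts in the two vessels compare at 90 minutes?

I expect illuminated silver halides to generate oxidants that damage E. coli, while filtered light alone should do little in 90 minutes if the temperature is held. So how could a healthy blank and a falling treated count mislead me?

The blank can't reveal killing that needs no light. Washing removes leftover silver nitrate, but the solid keeps dissolving slightly. Chloride in PBS holds free silver ions to roughly nanomolar levels, although soluble chloro complexes can reach roughly micromolar levels and could contribute. Phosphate also attacks ZIF-8, starting during the pre-stir, releasing methylimidazole and converting much of the zinc to insoluble phosphate. The silver halides should remain photoactive, though. These effects could change the explanation for the killing, but are unlikely to erase or reverse the difference.

Could the loss of colonies be false? Cells might stick to particles, or carried-over silver might keep acting on the plates. Sampling the stirred suspension limits the first effect, while dilution and silver binding by LB limit the second. Neither is likely to mimic a loss of several logs.

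At 90 minutes, I expect the blank to remain near its starting count and the composite vessel to be far lower, roughly by several orders of magnitude and possibly below detection. That would show disinfection by the illuminated material. To say how much is due to light, I would add a foil-wrapped vessel containing the composite.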